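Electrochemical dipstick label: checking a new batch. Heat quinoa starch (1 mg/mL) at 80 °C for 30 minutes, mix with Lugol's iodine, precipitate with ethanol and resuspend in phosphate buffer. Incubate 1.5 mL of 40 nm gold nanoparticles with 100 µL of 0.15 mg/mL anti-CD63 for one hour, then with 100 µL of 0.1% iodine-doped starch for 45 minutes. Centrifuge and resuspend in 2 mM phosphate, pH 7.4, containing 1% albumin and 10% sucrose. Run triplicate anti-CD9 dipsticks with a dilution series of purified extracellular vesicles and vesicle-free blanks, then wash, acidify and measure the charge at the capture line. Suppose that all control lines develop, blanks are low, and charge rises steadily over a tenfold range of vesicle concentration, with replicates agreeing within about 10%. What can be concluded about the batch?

Starch added to antibody-coated gold could bridge particles or mask binding sites. To matter, this would have to impede flow, trap label nonspecifically or prevent capture. Substantial clumping would usually produce material stuck at the strip origin, weak control lines, high blanks or erratic replicates. Developed controls, low blanks and agreement within about 10% argue against it. Minor clustering may remain, but would be absorbed into this batch's calibration.

The handling could also cost iodine. Ethanol precipitation can extract some, and albumin in the storage buffer can bind or reduce it, while the gold still gives a coloured line. However, a loss large enough to disable the label would flatten the electrical response. Charge instead rises with vesicle concentration, so enough electroactive label reaches the capture line. Sucrose is nonreducing and should have little effect.

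The batch works as a label for purified CD9/CD63-positive vesicles, giving a reproducible, concentration-dependent signal with low background across the tested tenfold range. It can be accepted for that use with its own standard curve. Shelf life and performance in biological fluids lie outside this check.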